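Dear colleague,

A food microbiologist would naturally assume that deleting reads from the wrong gene improves a bacterial survey. Yet primers aimed at gyrB also amplify its relative parE, and some species are represented mostly by parE. Deleting those reads shrinks their apparent share of the community.

A chemist likewise expects vesicles to contain lipids in the proportions supplied. When they are fused in droplets surrounded by oil, though, certain lipids go disproportionately missing, perhaps into the oil. The mechanisms differ, but both procedures lose their material unevenly.

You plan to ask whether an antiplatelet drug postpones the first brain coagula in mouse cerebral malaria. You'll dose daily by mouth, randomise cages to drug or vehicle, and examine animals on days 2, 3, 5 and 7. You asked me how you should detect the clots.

Consider what each preparation would discard, since anything that selects for firm attachment hides the loosely attached. With perfused sections, drifting coagula would probably be your deleted reads or missing lipids. Onset would look late, and a drug that merely weakened anchoring could seem to postpone clotting.

The earliest coagula in this model are mobile and brief, so time them in living mice, without heparin. Give 100 µL of fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before imaging. Examine four to six sites through thinned skull, recording for 15–45 minutes, and include uninfected controls. Compare treatments separately for first moving coagula and first fixed occlusions, counting each mouse once and treating the cage as the unit of replication.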